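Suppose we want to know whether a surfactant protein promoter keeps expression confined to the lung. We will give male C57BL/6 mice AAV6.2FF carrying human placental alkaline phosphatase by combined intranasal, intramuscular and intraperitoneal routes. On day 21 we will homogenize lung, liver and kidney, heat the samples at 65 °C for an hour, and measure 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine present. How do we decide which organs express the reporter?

You might trust the heat and inhibitor to leave only reporter activity. But in these mice, kidney homogenates read high even when the animal receives nothing except PBS. A perfectly specific promoter can therefore look leaky, and neither liver nor a buffer blank will warn you. So put kidneys from vehicle mice on the same plate as your treated kidneys, and save tissue for staining or reporter mRNA. Then ask two questions. Does treated kidney exceed vehicle kidney? Does the independent readout agree? Count kidney as expressing only when both answers are yes.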